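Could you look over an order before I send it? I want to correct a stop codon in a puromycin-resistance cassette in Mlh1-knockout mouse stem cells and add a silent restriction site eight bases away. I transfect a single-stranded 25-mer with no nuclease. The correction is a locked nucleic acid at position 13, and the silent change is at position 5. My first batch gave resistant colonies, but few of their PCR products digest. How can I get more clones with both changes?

Order it with three phosphorothioate linkages, at 5–6, 6–7 and 7–8, and change nothing else. Your silent base is probably being cut away by an endonuclease after annealing, so shield the bonds just past it, on the side facing the correction. Don't accept standard end protection, which misses that internal cut. Don't slide the block towards the centre either, or you may lose half. Correct placement can give around nine double edits per ten colonies. That is established at only one locus, so transfect your old batch alongside and compare the digests.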